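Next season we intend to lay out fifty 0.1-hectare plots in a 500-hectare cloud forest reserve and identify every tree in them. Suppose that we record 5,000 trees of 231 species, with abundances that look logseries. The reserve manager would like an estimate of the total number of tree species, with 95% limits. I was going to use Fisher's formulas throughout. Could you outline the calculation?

Keep the logseries estimate, but take its limits from the area-based variance. Your plots cover 1% of the reserve, where the real standard error runs about three to five times Fisher's. His limits would miss the truth more often than not, even if the logseries were exact.

1. Solve s = α ln(1 + n/α). For s = 231 and n = 5,000, α is about 50.
2. With a = 5 and A = 500 hectares, obtain ω = aα/n ≈ 0.05 and S = α ln(1 + A/ω) ≈ 461.
3. Define U = S − s, x = a/(a + ω) and X = A/(A + ω).
4. Compute Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), which is about 520.

Your standard error is therefore about 23, against Fisher's 6 or so. Multiplying by 1.96 gives a margin of 45 species.

Such limits achieve about 95% coverage when the model is true. They leave out model error, which a good fit in your plots cannot exclude. Give the manager 461 species, with limits of 416 to 506, provided that the logseries describes the whole reserve.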